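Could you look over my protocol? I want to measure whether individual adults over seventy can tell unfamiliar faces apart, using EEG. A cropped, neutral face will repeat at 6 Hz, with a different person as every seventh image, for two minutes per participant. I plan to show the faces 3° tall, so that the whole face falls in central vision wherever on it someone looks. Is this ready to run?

I would change the size first. In young adults, 3° faces weaken the identity response enough that two minutes of recording often misses it. Gaze position doesn't become irrelevant either, since most reach significance at some positions and fail at others. Their 6 Hz response almost always stays significant, so nothing looks wrong. For older adults this is a risk to check, because you could mistake a missed response for age-related decline.

Start with faces 7–12° tall and a cross just below the nasion, the dip between the eyes. Detection levels off near 6.7° in young adults, but your participants may need a different size.

If you have a reason to stay small, pilot 8–10 older volunteers, interleaving four one-minute trials at 3° with four at 8.5°. Pool occipitotemporal electrodes, sum harmonics one to nine of 6/7 Hz except the seventh, and require z > 1.64 against neighboring bins. Keep 3° if amplitudes and individual z-scores are similar. If they are clearly lower, record longer provided four trials recover responses that two miss. Otherwise, use the larger faces.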